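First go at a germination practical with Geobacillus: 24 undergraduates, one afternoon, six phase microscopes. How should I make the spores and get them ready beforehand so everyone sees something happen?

I'd use a G. stearothermophilus strain known to germinate in glucose, and make one batch three weeks ahead.

- Spread nutrient agar containing 10 mg/l manganese sulfate and incubate, bagged, at 55 °C for about five days, until mostly phase-bright spores.
- Scrape into cold water, wash five times (10,000 g, 10 minutes) and refrigerate.
- Rehearse with and without activation (100 °C, 30 minutes, then ice). Strains differ, but expect water-washed spores to need it. If you clean with ethanol, skip the heating: either activates, but ethanol followed by heat can almost abolish glucose germination.
- Give six groups spores at OD600 1 in phosphate buffer, pH 8, with and without 100 mM glucose. Incubate in 60 °C blocks, as room-temperature slides won't work, and score darkening every 15 minutes for an hour.

Keep pregerminated spores as backup. If rehearsal disappoints, B. subtilis in 10 mM L-alanine at 37 °C is more dependable.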